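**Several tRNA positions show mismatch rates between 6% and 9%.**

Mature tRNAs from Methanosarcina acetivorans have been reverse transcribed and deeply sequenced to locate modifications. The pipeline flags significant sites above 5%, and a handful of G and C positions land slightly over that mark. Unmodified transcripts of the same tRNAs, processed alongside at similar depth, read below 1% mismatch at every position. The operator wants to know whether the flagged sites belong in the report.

**Diagnosis:** Modest G/C signals are suspect when the library chemistry produces comparable rates at unmodified bases. This happens in OTTR-seq with BoMoC, where G/C background often passes 5% and can survive significance testing. Under those conditions, G and C need a 10% cutoff while A and U stay at 5%.

Here, the unmodified transcripts measure background directly, in the same sequences and under the same preparation. It stays under 1% everywhere, including the flagged positions. The 5% line therefore sits well clear of background for all four bases, and raising it would throw away supported signals.

**Action:** Keep the current setting and report sites above 5% with adjusted p < 0.05. List the matching transcript's rate beside each call. Carry out the routine checks for misalignment, genomic variants and shadows cast by strong neighboring modifications, which unmodified transcripts cannot reproduce. Describe the retained sites as modified G or modified C unless other evidence identifies the chemistry. Run the transcripts again whenever the enzyme or reaction conditions change.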